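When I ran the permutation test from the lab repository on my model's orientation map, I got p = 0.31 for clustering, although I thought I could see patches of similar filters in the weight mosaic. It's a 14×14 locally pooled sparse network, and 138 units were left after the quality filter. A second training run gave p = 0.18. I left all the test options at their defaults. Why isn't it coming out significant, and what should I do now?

My first suspicion is that the test uses fitted receptive field centers, while your mosaic shows grid positions. If your network behaves like topographic ICA, distant grid patches can cover the same image location with different orientations, so clustering vanishes in visual space. I can't confirm that without the code, so check these in order:

1. See which coordinates the test uses, and plot orientation in both.
2. The neighborhood may be too wide. Plot mean orientation difference against grid distance. A dip below the shuffled baseline only at one or two steps points to this, and a grid test's radius should then match your pooling neighborhood.
3. Positions or angles may be mishandled. The 138 survivors must keep their original coordinates, grid edges should wrap if pooling did, and differences must wrap at 180°, in the expected units. A smooth synthetic map on the same 138 positions should come out highly significant in each space.
4. The quality filter may be breaking up patches, since losing 30% of units can remove half the adjacent pairs. Plot the exclusions, and recover oriented filters with poor fits using their Fourier peaks.
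5. The patches may share position or frequency more than orientation. Color the grid by orientation alone and see whether it stands out among shuffled versions.

Once the synthetic check passes, test neighboring pairs in both spaces with 10,000 shuffles among occupied positions. Fix those settings before confirming on about five fresh seeds, and report the default results too. If neighbor differences stay near the shuffled mean, orientation clustering really is weak or absent. Clustering only on the grid doesn't make a primate-like map, since V1's smooth retinotopy should carry domains into visual space.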